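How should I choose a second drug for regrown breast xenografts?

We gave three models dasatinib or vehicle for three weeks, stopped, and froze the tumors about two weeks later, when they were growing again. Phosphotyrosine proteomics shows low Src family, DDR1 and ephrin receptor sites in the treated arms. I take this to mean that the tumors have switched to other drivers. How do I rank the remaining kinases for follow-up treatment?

Keep Src on your list. Weeks of dasatinib can leave its targets and their substrates underphosphorylated for one to three weeks, despite plasma clearance, regrowth or no shared RNA response. Your pattern therefore doesn't establish a switch.

Calculate log2(treated intensity / mean vehicle intensity) per site within each model, and label coordinated target decreases as a probable treatment footprint. Nominate tentative drivers from vehicle tumors instead, running kinase enrichment on sites over 1.5 times the cohort mean. Evidence on duration is thin, so check later collections before calling the change permanent.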